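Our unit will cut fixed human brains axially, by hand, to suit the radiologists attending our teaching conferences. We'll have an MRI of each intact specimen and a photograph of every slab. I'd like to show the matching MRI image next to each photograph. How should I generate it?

Let the matching surface bend. Hand-cut coronal faces generally follow curved MRI surfaces, whose depth in-plane warping cannot recover. After rigid, affine and in-plane fitting, optimize in-plane and through-plane displacements jointly. Coronal depth shifts sometimes reach 6.5 mm, so allow more.

Performance on axial cuts isn't established, so compare gray-white overlays before and after, on both sides and at the midline. For remaining local errors, try separate hemisphere fits, blend and recheck, though support is slim. Where the bilateral fit aligns without implausible stretching, display the MRI resampled along that surface.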